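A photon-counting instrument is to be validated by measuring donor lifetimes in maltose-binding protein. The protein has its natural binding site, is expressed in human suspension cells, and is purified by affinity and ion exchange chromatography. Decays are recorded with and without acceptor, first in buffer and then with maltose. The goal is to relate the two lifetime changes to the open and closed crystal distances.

Amplitude-weighted lifetimes give E = 1 − τ(DA)/τ(D), a population average over open and closed molecules.

Let b be the fraction that arrives closed around a retained host ligand. Maltose fills the remainder with occupancy θ = [L]/(Kd + [L]), so

E = E(open) + [b + (1 − b)θ]ΔE,

where ΔE = E(closed) − E(open). Subtracting the buffer reading gives

response = (1 − b)θΔE.

Calling the buffer sample open assumes b = 0. Yet wild-type protein from mammalian cells can behave as though b is near 1, even after ion exchange. Both samples then read closed, and the response vanishes at every maltose concentration. The micromolar Kd appears only in θ, so it cannot guarantee that washing reduces b.

To reduce b, weaken the pocket with W340A. Kd then becomes about 280 µM, so use 10 mM maltose to obtain θ = 0.97, since 1 mM gives only 0.78.

The retained ligand is inferred from limited evidence. Test your preparation by titrating it, and accept the buffer lifetime as open only if the response plateaus near the predicted ΔE.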